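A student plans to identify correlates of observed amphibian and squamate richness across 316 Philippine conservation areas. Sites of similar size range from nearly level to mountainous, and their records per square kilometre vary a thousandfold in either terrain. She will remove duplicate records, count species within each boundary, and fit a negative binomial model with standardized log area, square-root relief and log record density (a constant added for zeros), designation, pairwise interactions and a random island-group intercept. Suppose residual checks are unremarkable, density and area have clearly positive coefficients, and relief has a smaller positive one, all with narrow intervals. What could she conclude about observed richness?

You might first worry that area, relief and record density are too entangled to separate, since large reserves often contain mountains and mountains attract collectors. Here, though, similarly sized sites range from level to mountainous, and density varies a thousandfold in either terrain. That supplies the independent variation the model needs. Severe collinearity would also widen the intervals, and hers are narrow.

The constant added for zeros does more than permit a logarithm. It sets how far unrecorded sites, which necessarily have no observed species, sit from all the others, so it can shift the density slope. To reverse the result, those sites would have to dominate the fit, which is unlikely with unremarkable residuals and such a wide range of positive densities. Refitting without them would show how much the magnitude moves.

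Dividing records by area also affects interpretation. At a fixed density, a larger site has more records, so the area coefficient includes both additional ground and additional sampling. That would matter for estimating a true species–area exponent, but her stated target is observed richness, for which both legitimately count.

She can conclude that, with the other predictors and island group accounted for, more species have been recorded in larger and more densely documented conservation areas, and that greater relief has a smaller positive association per standard deviation of the transformed predictor. Because the model includes interactions, these coefficients apply at the means of the other continuous predictors and, under the usual coding, the reference designation. These are sound correlates of observed richness, although they do not establish causes or how many species actually live at each site.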